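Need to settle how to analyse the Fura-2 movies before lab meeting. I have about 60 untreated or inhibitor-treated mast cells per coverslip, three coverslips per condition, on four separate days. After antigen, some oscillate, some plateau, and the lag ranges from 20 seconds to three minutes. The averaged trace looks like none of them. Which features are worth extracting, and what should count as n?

Extract features from each cell, summarise them per coverslip, and treat the day as your independent replicate, so n = 4, paired by day. Cells on a coverslip share loading and antigen addition, so counting them as independent greatly overstates your precision. Your average looks wrong because variable lags smear the rise and unsynchronised oscillations cancel.

Start with background-subtracted 340/380 ratios. I'd extract baseline, fraction responding, lag, first peak height above baseline, and area above baseline over a fixed window, say five minutes from each cell's onset. Add the mean ratio late in that window, which mostly reflects sustained calcium entry. For oscillators, take spike frequency, and report the proportions that oscillate, plateau or give a single transient.

A reasonable starting definition of a response is a rise exceeding baseline by three to five standard deviations for three consecutive frames. Check your rules on a few dozen traces with the treatment hidden, then freeze them. Calculate lag and peak for responders only, but also calculate area from antigen addition for all cells, so that silencing or delaying cells counts as inhibition. That makes a good primary outcome, unless your hypothesis points elsewhere.

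Take the median or proportion for each coverslip, average the three coverslips, and run a paired t-test across the four days, on logged values if the effect is proportional. Report the effect with its confidence interval. Avoid a Wilcoxon test, which cannot reach significance with four pairs. A mixed model with day, day-by-treatment and coverslip as random effects is useful if the data are badly unbalanced, but should otherwise give much the same answer.

For lab meeting, show a heatmap per condition with one row per cell, sorted by lag and on the same colour scale, beside a few example traces and the four paired daily values. If you want an average trace too, align the cells to their onsets first.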